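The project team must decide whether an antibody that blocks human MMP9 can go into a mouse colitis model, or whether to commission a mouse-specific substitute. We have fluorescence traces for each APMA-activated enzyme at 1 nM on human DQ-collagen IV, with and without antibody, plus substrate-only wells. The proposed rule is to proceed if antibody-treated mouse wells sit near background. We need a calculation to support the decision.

The mouse wells contain human collagen IV, which active mouse MMP9 reportedly does not detectably digest at 1 nM. A useless antibody could therefore pass your rule.

To see why, let B be background and S the fluorescence released by uninhibited cleavage. Untreated wells read U = B + S. If the antibody blocks a fraction f, treated wells read T = B + (1 − f)S. Rearranging gives f = 1 − (T − B) / (U − B).

Human MMP9 supplies a substantial S, so f is measurable. When S is effectively zero, T equals B whatever the antibody does.

Check whether your untreated mouse traces exceed background, since only one report underlies this warning. Then measure both enzymes on 20 µM of a sensitive quenched peptide, starting near 0.06 nM human and 0.15 nM mouse enzyme, or on DQ-gelatin. Confirm clear cleavage and initial rates proportional to enzyme concentration, titrate the antibody, and calculate f again. Use that mouse curve to decide whether you need a substitute.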